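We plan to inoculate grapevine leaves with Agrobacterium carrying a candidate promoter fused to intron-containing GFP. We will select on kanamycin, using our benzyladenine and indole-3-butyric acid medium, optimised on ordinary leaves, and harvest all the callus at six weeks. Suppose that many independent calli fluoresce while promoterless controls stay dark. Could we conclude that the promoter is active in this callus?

Glowing bacteria would be the usual objection, but they cannot splice the intron in your GFP.

You are also carrying a recipe from untreated tissue over to infected, selected tissue, where it may perform differently. That matters when an experiment depends on regeneration: for unknown reasons, a medium that gives abundant ordinary grapevine shoots can give no transgenic ones, and the auxin's identity and dose then need screening afresh.

Your experiment, however, ends with callus. These cells might well be unable to form shoots on your medium, but that would not change whether they express GFP at harvest. So yes, that result would show promoter activity in callus under these culture conditions. Use your usual medium, and image the test and control tissue at the same settings.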